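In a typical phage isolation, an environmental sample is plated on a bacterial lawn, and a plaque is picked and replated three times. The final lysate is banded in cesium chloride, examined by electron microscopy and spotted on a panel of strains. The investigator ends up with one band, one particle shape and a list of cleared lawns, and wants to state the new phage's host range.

Suppose the first plaque contains phages A and B. Replating separates them only if they travel independently. Banding separates them only if their densities differ, and microscopy distinguishes them only if they look different. A pair that meets none of these conditions gives the same observations as one phage. Such pairs occur, although the scant evidence does not tell us how often or why.

The stock can clear the hosts of either member, so the list belongs to the stock until its genomes are counted.

Since A and B differ in sequence, sequence nuclease-treated particles from the assayed stock, assemble all clean reads de novo, and inspect every viral contig and the unmapped reads. One deeply covered genome explaining essentially all viral reads justifies claiming one phage.

Several complete genomes call for specific PCR on fresh single-plaque lysates, and on uninfected host to check for prophage. Propagate and resequence lysates with one marker, or report co-occurrence if none separate. Finally, confirm growth on each cleared strain by titer, adding genome-specific quantitative PCR for mixtures to identify which member increases.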